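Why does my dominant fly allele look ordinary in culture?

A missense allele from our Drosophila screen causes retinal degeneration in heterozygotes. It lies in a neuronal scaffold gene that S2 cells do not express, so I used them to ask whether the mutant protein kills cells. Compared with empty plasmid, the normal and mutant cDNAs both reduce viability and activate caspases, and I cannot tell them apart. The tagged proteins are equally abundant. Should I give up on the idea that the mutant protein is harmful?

Most people would first transfect less DNA. That might help, but it leaves an assumption unchecked: cells without your protein may still make a paralog with the same function. Normal protein added on top could raise the total activity enough to kill, hiding any toxicity peculiar to the mutant. Whether a lower dose reveals this as well as removing the paralog does is unknown.

Start by searching FlyBase for paralogs that share your scaffold's function or bind it. Measure them in your S2 stock and, ideally, in retina. If none is appreciably expressed in S2 cells, skip knockdown and titrate the plasmid.

If one is abundant, the decisive experiment is to **test empty plasmid, normal cDNA and mutant cDNA under both control RNAi and paralog RNAi**.

Deplete first. S2 cells take up long double-stranded RNA, and protein loss usually takes a few days. Pilot a dose that keeps empty-plasmid cells healthy, because they will lack both proteins. Then transfect, and measure viability and caspase activity at your usual time. Blot sister wells to verify that the paralog is still low and the tagged proteins still match.

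Express every value as a ratio to empty plasmid under the same RNAi. Using independent repeats, test the construct-by-RNAi interaction to see whether depletion separates mutant from normal. Repeat with a second, nonoverlapping RNA.

You are looking for death that disappears with the normal protein but persists with the mutant. That favors a toxic gain of function, as a dead protein should behave like empty plasmid. Should both stay lethal, revisit knockdown efficiency and expression level.

This approach rests on slim evidence from human cells, and its mechanism is unsettled. Check any positive result by comparing your heterozygous flies with corrected controls and asking whether reducing the mutant product protects the retina.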